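One part driver to a thousand parts amplifier: that mixture of two vectors lights up scattered neurons in the mouse hippocampus, the driver switching on the fluorescent amplifier. In the cerebellum, Purkinje cells can take up the same mixture and stay dark, probably because they need far more driver to trip the switch.

Immunologists meet something similar. An antibody that recognises one variant of the receptor CD16A stains donor killer cells brightly. Engineered cells with that very variant may barely stain, probably because they display less receptor, and so risk being assigned the other variant.

Both tests are set for a ready responder, and both turn "less" into "none".

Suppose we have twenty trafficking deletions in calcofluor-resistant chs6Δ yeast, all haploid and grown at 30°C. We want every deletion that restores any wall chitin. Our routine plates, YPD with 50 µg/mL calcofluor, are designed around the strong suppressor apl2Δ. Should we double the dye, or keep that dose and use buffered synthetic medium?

Notice that we want small effects from a test built around a large one. Anything under its threshold will resemble the negative control. Our apl2Δ strain is the hippocampus or the donor cell, and a partial suppressor is the one left dark. On routine plates it can grow freely, and we would discard it.

The neuroscientist adds driver, but here the comparison breaks down. On YPD, 100 µg/mL calcofluor can inhibit trafficking mutants that have gained no chitin.

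So take the second route: synthetic complete medium with 50 µg/mL. Cells reportedly make more chitin on it, which may explain why partial suppressors show. Add 100 mL of sterile 0.7 M potassium phosphate, pH 7.0, to 900 mL of cooled medium before the dye, which otherwise precipitates. Keep strains reproducibly more inhibited by dye than chs6Δ, and confirm them by measuring chitin.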